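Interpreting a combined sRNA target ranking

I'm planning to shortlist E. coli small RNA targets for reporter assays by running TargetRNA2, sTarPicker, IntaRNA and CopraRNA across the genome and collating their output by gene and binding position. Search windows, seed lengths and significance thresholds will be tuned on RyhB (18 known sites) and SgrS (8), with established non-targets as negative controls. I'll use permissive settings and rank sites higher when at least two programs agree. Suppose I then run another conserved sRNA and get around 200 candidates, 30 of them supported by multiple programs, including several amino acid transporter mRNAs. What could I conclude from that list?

The meaning of the list depends on how it was filtered. Permissive settings favour sensitivity, so many of the 200 candidates will be false. That would undermine a count of targets, but it is an acceptable cost when reporter assays follow.

Agreement between programs could be overvalued, because they use similar pairing energetics and CopraRNA builds on IntaRNA. This weakens the extra evidence from a second vote, especially for that pair, but agreement on a conserved site remains useful for ranking. Tuning on just 26 sites could also favour RyhB-like and SgrS-like interactions. That makes the training performance optimistic, although broad thresholds and shared pairing principles make a useless ranking unlikely.

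The list is therefore a reasonable set of hypotheses, with the 30 jointly supported candidates first in line. The transporters suggest a role in amino acid uptake, as with GcvB, particularly if they exceed their genomic share, come from separate operons and pair with the same conserved sRNA region. No candidate is yet established, and unlisted genes are not excluded. The next step is to test the transporters and other leading candidates with translational fusions, then confirm direct pairing through disruptive and compensatory mutations.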